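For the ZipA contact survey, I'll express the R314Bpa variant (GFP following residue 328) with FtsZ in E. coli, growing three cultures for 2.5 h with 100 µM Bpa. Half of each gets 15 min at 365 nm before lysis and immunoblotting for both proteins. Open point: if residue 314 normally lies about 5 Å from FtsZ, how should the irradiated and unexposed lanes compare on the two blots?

The GFP begins only 14 residues beyond the Bpa, so it is worth asking whether the tag could push this part of ZipA against FtsZ and create a cross-link that the untagged protein would not form. For that to mislead, residue 314 would have to be out of reach normally and be brought into reach by the tag. Here it is taken to lie about 5 Å from FtsZ already. Bpa reacts with C–H bonds within roughly 3 Å of its carbonyl oxygen, and its long side chain and ordinary local motion can cover the remaining distance. The contact needs no help from GFP, which has no particular affinity for FtsZ, so the tag does not change the prediction.

Irradiation at 365 nm should covalently join some ZipA–GFP to FtsZ, and the link will survive boiling in SDS. The fusion is about 63 kDa and FtsZ about 40 kDa, giving an adduct of a little over 100 kDa. It will probably run somewhat higher than that, because ZipA migrates anomalously slowly and the product is branched.

On the ZipA blot, both lanes should show the free fusion, and the irradiated lane should have an additional slower band at the adduct position. Any ZipA that terminated at the amber codon will appear as a smaller band in both lanes, if the antibody recognises it, and cannot cross-link because it lacks Bpa.

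On the FtsZ blot, both lanes should show a strong monomer band near 40 kDa, and the irradiated lane should have an additional band at the same position as the new ZipA band. Only a minority of either protein is likely to be captured, so the free bands may barely weaken.

The expected result in all three cultures is a shifted band detected by both antibodies, present after irradiation and absent from the unexposed halves.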